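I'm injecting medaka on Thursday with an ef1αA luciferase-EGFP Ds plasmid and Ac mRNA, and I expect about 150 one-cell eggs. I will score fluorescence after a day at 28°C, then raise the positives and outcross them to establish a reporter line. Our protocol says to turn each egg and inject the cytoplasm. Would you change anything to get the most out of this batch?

Keep your protocol. The time to change sites is when the product is a one-day whole-egg lysate, where an ef1αA plasmid placed in yolk gives roughly three times the yield because protein outside the embryo is harvested too.

You are breeding from these fish, so the construct must enter cells that will form the germline, and transfer from medaka yolk is poor. Align the cell with the needle and inject its cytoplasm before first cleavage. Raise those with fluorescence in the embryo itself, outcross the adults, and screen their offspring for transmission.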